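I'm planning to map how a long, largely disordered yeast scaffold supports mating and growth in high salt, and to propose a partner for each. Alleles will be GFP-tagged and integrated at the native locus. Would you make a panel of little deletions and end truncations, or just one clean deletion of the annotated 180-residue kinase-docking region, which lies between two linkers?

Best answer: Consider how much that "clean" allele changes at once. Whenever a long internal stretch goes, its former neighbours end up in a new context, where they may fail despite being complete. If mating depends on one of your linkers, the big deletion might give sterile cells, and you would blame the docking region and its kinase unjustly. I can't say that your scaffold behaves this way, but the panel should tell you.

Go with the panel, because even a well-expressed mutant that still tolerates salt could have lost an activity located next to the cut. Walk through the region and both linkers in abutting steps of 10 to 25 residues. Use the truncations to ask whether a fragment without the docking region works alone, which would show that the region is dispensable.

Where a little deletion kills a function, put back an equal length of scrambled or unrelated sequence. Do this even if every deletion across a linker fails, as that only suggests a length requirement. Run each replacement through both mating and salt assays before proposing partners. A linker is probably a spacer for the function that returns, while its sequence probably matters for one that doesn't.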